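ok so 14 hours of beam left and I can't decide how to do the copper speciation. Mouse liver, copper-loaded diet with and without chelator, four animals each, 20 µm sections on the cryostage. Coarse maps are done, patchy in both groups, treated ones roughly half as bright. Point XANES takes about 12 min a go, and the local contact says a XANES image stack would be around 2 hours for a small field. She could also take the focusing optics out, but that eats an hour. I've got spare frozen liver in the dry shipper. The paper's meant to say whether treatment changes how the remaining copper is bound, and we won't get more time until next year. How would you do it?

I'd spend the hour taking the optics out and run bulk XANES on all eight livers. Your claim is about treatment, so you need a representative spectrum from each animal, which a few points or small fields in patchy tissue won't give you.

First, while you're still focused, spend about 90 minutes on bright and dim points from both groups. Even if they agree, compare them with the bulk, because dim points that give clean spectra may still be fairly copper-rich and miss a dilute pool that is bound differently. Meanwhile, have someone grind the spare liver under liquid nitrogen and pack it into cold holders, 1 to 2 mm thick.

After the changeover, allow seven hours for the animals, alternating groups and giving the treated ones at least twice the scans. Use two hours for standards, especially a copper(I) thiolate for metallothionein and copper with your chelator. That leaves over two hours for transfers and trouble. Record a copper foil throughout, and compare quick repeats on the first sample, because copper(II) can photoreduce even when cold. If the edge changes, attenuate and move between scans.

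If the spare tissue doesn't cover all eight animals, use the wide beam on the sections. Stacks would only win if the question were how patches differ from their surroundings. Should the changeover fall through, take five or six randomly placed points per animal and sum the raw spectra, including the weak, noisy ones, keeping the animal as your replicate.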